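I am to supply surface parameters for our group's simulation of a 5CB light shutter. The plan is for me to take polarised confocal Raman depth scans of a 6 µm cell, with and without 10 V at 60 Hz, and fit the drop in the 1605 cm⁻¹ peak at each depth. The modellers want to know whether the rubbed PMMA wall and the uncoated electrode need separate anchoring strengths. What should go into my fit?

Each drop compares counts taken in two different optical states of the cell, and that catches my eye. Switching 5CB changes how much light gets collected, unequally with depth. If I fit raw drops, the model will turn a mostly optical gap into two anchoring strengths, and every shutter simulation will inherit the error.

So I need two intensities from each spectrum, S at 1605 cm⁻¹ and N at 625 cm⁻¹, a band that holds steady as the polarisation turns in the cell plane. With polarisation along the rubbing, my input will be R = (S_off/N_off)/(S_on/N_on), with repeat scans for error bars. I expect the walls to look far more alike afterwards.

I must not overread agreement, though. Two foci sampling largely the same liquid give the same R whatever the anchoring. I'll use a 0.15 mm coverslip and a 25 µm pinhole, and keep only resolved positions within the 5CB.

I'll fit a difference between the walls only if R differs beyond its noise. Otherwise I'll tell the modellers that these scans resolve no difference in switching.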